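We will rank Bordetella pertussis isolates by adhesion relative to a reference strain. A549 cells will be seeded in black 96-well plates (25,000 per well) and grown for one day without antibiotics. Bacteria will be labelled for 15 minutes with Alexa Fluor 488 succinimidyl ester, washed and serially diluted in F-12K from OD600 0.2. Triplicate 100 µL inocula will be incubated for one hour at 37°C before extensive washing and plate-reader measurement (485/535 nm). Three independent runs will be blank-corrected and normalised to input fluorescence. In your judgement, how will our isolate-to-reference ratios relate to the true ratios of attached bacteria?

Let's first see whether we have enough light. At OD600 0.2, we add very roughly 30 million bacteria per well. If 1–10% stay attached, we keep 300,000 to 3 million. Allowing roughly 100,000 dye molecules per bacterium gives 50–500 femtomoles, or 0.5–5 nM in 100 µL. A typical reader can distinguish something like a few to ten femtomoles over a washed monolayer in a black plate. We would therefore need both poor labelling and poor adhesion to lose the top inocula, although the most dilute wells may sink into the blank.

At the other end, we are offering several hundred to a thousand bacteria per cell, so could binding sites run out? Our estimate puts roughly ten to a hundred on each cell. Each covers well under a square micrometre, against hundreds of square micrometres of cell surface, and such small, non-motile bacteria settle too slowly for most to arrive within an hour. Strong saturation is unlikely, and the dilution series would reveal it as flattening.

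Isolates may also take up different amounts of dye. But an isolate that is twice as bright gives twice the signal in both its input and its attached fraction, so normalising to its own input cancels that difference.

We should get isolate-to-reference ratios that closely track the true ratios of attached bacteria for equal inputs. We would calculate them from the dilutions that are clearly above blank and proportional to input, where a half-as-adherent isolate should read about 0.5. Very weak binders will have the least precise ratios.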